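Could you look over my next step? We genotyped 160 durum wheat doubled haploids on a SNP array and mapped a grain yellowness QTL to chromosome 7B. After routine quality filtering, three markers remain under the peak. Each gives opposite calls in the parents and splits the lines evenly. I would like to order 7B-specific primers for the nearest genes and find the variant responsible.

Calls like yours can come from two alleles, but also from one parent lacking the 7B segment, with the probes apparently reading 7A instead. Both segregate evenly, so hold that order.

Restore the rejected markers and sort them by physical position. Look for neighbours failing together in one parent and the same half of the lines. Then Sanger sequence, from each parent, an amplicon shared by 7A and 7B that spans bases distinguishing them. Double peaks there indicate both copies, while 7A-only peaks suggest loss. Compare alleles once you know both parents have one.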